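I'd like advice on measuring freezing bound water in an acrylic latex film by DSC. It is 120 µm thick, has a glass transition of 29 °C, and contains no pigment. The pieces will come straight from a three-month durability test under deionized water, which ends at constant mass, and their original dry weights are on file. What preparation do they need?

Measuring water in a finished film raises the question of whether a slow response has had time to develop. Read too early, it appears absent, much as a sluggish bacteria-bursting enzyme looks dead during its initial lag. Dry acrylic film wetted in the pan shows no freezing bound peak, probably because water is still entering, and so normally gets a week's immersion first.

That error requires unfinished uptake. Your pieces will have spent three months underwater and stopped gaining mass, so they need no further conditioning.

Seal each in a hermetic pan on the day you collect it, and subtract its dry weight from the loaded mass to get total water. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then integrate the signal near −40 to −50 °C on the next cooling.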